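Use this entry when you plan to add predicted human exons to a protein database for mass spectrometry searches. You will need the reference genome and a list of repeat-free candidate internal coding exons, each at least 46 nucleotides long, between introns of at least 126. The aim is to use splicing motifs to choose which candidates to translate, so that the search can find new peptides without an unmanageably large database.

A quick exon-only filter misclassifies more human candidates, admitting spurious peptides and losing real ones.

1. Measure fractional sense-strand coverage with the combined hexamer lists, ESEcomb (enhancers) and ESScomb (silencers), which outperform their components.
2. Obtain De from the exon, minus 3 nucleotides per end, and Di from 100 intronic nucleotides per side, skipping 20 before and 6 after. Real exons' flanks show opposite motif trends, adding evidence.
3. Calculate (De − Di) / max(De, Di), or zero if both are zero, to capture that difference.
4. Translate candidates above +0.136 for enhancers or below −0.216 for silencers, since these values favor real exons.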